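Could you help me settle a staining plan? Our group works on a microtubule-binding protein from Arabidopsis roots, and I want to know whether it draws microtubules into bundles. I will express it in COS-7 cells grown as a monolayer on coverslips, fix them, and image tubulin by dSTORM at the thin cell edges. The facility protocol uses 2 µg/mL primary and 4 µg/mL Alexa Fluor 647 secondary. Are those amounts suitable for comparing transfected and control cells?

Yes, use the facility's amounts. Antibody concentration becomes a problem when the specimen is a whole-mount Arabidopsis root. There, excess fluorescent secondary raises background and worsens localization, and bench experience is that ordinary doses can leave no clear filaments. Labs differ on this, so root workers start near 0.04 µg/mL secondary and check it against their usual dose.

Your protein comes from a root, but your specimen is a flat animal cell. There is no thick tissue to hold stray antibody, and no stack of labeled cells to crowd the image with blinks. Microtubules at the edges of such cells are a standard dSTORM specimen, and 1-10 µg/mL is the established range for them.

Fix, permeabilize and block as the facility describes. Stain transfected and control coverslips together with 2 µg/mL primary and 4 µg/mL secondary, then wash and mount in switching buffer. Image the cell edges with the same settings for both groups, and compare the widths of the microtubule profiles to assess bundling.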